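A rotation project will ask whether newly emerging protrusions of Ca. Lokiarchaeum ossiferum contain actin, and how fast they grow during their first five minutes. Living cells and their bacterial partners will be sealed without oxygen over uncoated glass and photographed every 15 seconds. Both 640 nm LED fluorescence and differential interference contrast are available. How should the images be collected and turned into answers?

The usual approach is to add a familiar actin stain and track fluorescent tips, but this assumes both that the stain labels the cells and that the recorded cells grow normally.

Consider labelling first. A frame records labelled actin, so poor labelling resembles absence. Living L. ossiferum stays almost dark with SiR-actin or FastAct_X, while original FastAct reveals actin in bodies and moving protrusions. Hence use FastAct at 1:1,000 for a minimum of three hours, with 50 ms exposures at 25% LED power. Require darkness in the bacteria and in a sample without probe.

Now consider growth. Across n frame intervals, a length gain ΔL gives v = ΔL/(15n seconds). That is the speed under the recording conditions. For this species, v in FastAct movies is approximately half of v in unstained cells, with the contributions of probe, light, incubation and sample variation still unclear. Averaging more tips retains that bias, and the factor is too rough to correct by doubling.

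It follows that the two questions need separate recordings. Score actin in the FastAct chamber, and calculate v from an unstained chamber filmed by differential interference contrast.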